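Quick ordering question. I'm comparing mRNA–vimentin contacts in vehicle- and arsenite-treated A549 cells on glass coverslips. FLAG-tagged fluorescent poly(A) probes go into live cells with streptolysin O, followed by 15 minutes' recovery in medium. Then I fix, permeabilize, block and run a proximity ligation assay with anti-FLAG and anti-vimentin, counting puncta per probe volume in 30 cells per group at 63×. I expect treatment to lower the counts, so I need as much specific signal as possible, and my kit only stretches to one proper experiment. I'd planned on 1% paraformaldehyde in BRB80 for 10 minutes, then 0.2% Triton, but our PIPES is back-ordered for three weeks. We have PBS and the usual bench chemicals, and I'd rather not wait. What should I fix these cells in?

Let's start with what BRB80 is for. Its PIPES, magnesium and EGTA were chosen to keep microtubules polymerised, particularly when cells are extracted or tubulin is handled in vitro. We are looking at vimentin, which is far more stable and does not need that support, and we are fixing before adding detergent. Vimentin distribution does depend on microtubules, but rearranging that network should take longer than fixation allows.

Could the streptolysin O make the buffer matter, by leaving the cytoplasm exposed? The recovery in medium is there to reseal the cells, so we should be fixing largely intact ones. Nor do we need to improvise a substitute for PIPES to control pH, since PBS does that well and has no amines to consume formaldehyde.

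So PBS could replace the buffer, but that only recovers our original plan, and we have not established that formaldehyde is the best fixative for it. In conventional in situ hybridization it holds RNA through a long, harsh incubation with probe. Our probes bind while the cells are alive, so that step is gone, and we can consider a fixative chosen for the protein. Cold methanol is a standard one for vimentin.

This makes methanol a candidate without showing that it retains RNA or yields more puncta. Those points had to be tested by experiment, and the evidence so far is limited. With probes delivered live, methanol followed by acetone gives more mRNA–vimentin ligation signal than 1% paraformaldehyde in either buffer, with no evident loss of probe. Ordinary vimentin staining can look the same under both, so it cannot choose between them. The size of the gain may differ with our antibody.

Let's fix both groups in methanol at −20 °C for 10 minutes, permeabilize in cold acetone for 2 minutes, wash three times in PBS and go on to blocking without Triton. If the kit will cover one extra vehicle coverslip, we can fix it in paraformaldehyde and compare puncta and probe volume to see the difference directly. There is no need to wait for PIPES.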